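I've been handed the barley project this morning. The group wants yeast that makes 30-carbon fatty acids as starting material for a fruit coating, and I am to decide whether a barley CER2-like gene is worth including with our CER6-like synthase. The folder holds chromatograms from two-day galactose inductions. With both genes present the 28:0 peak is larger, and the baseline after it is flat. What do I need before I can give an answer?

I can't reject the gene yet, because that ceiling might belong to the induction conditions. Maize pairs can gain two carbons under constitutive expression, though for barley I'll have to check. I need high-copy GPD constructs for both genes, a wild-type diploid, selective glucose medium and 72 hours at 30°C, all adopted together. I'll run empty vector and each gene alone, and make sure a dilute 30:0 standard shows up. If only the pair makes 30:0, that supports extension. Either way, I'll try a second diploid before answering.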